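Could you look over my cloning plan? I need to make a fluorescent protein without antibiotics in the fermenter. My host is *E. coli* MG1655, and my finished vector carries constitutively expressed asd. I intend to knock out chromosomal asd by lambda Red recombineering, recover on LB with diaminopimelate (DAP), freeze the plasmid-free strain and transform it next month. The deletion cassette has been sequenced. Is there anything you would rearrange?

Keep your order. A complementing gene has to go in ahead of the deletion when the organism cannot be rescued with external DAP. That appears to be the case in *Vibrio natriegens*, where poor import is suspected. You are working in *E. coli*, which takes up DAP, and its asd mutants are routinely maintained that way.

Add DAP at 50 mg/L to the recovery broth and selection plates, and keep it in every subsequent culture of the empty host. LB supplies the lysine, threonine and methionine that the mutant also needs. Check candidates with primers outside the recombination region, sequence the junctions, and patch onto LB with and without DAP. A true knockout should grow only on the supplemented plate.

Remove the resistance cassette if necessary, cure the recombineering plasmids, and freeze the strain from a DAP-containing culture. Next month, transform it, allow recovery with DAP, and plate on plain LB to select for your vector. Finally, confirm that the plasmid and fluorescence persist for the length of your intended fermentation.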